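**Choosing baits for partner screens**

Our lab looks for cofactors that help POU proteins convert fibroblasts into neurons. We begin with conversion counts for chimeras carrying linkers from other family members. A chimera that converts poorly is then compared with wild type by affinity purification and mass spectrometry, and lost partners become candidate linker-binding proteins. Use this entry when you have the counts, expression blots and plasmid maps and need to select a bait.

1. **Mark the whole basic run at the start of each parent's homeodomain.** If the donor's is longer, an equal-length exchange can import its first residue. Partners might then disappear because DNA binding changed, sending us after the wrong cofactors.
2. **Align the runs by both ends, with a gap inside the shorter.** Software may otherwise label the surplus residue as linker.
3. **Rebuild any bait whose run differs from the recipient's.** This matters most, because mass spectrometry cannot untangle the two changes. Use donor sequence from after the upstream domain's last structurally matched residue until just before the donor's run, followed by the recipient's entire run. Allow the length to change, and reread both junctions.
4. **Repeat the conversion assay with and without any disputed residue.** Include wild type and match expression, since only a defect found in both versions implicates the linker.
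5. **Submit the corrected bait only if it remains impaired.** Boundary sensitivity rests on one paralog pair, so our own counts must decide whether the screen is justified.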